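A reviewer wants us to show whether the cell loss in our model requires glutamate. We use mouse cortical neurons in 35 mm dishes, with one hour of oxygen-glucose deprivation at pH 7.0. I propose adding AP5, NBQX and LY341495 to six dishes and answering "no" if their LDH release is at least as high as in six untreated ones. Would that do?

Your "no" could mistake harm from the blockers for evidence against glutamate. In cultures like yours, that combination worsens death dependent on the acid-gated channel ASIC1a, even when made with D-AP5. Glutamate also boosts ASIC1a currents directly, bypassing your blockade, and so does the L-isomer in DL-AP5.

Choose pure D-AP5 at 50 µM. Duplicate both groups with 100 ng/ml PcTX-1 to inhibit ASIC1a, matching final pH within 0.02 units. Expect PcTX-1 to lower LDH release, and if it does, tell the reviewer that the injury involves ASIC1a, a channel glutamate potentiates.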